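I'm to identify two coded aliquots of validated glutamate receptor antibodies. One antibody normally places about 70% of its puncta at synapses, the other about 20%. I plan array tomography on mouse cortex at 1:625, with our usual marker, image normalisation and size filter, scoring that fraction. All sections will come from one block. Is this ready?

Differences in fixation needn't worry me, since there is only one block.

I am using a ratio on a dilute stain, though, and when both counts shrink together their quotient hides the loss. Across a hundredfold dilution, detected synapses fall about two- to eightfold while the fraction barely moves. I may well miss many synapses.

Could that swap the identities? The fraction wanders by only ten or fifteen points, and these antibodies sit fifty apart. Missed synapses can't change my answer.

If I were choosing a working dilution, I would go by synapses per volume. For telling antibodies apart, the fraction serves. I'll stain at 1:625 as planned and assign the higher score to the 70% antibody.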